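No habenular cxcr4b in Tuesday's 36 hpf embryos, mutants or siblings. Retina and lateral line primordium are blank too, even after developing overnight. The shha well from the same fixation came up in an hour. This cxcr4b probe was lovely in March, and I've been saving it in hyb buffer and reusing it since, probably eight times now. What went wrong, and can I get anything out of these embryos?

Your reused probe has most likely degraded or run out. Losing the primordium signal in siblings too makes this a technical failure, and the good shha well largely clears the fixation and shared reagents. A sudden loss suggests RNase, while fading over recent runs suggests depletion. The other possibility is a missed step in that well, such as the antibody.

The embryos are worth rehybridising, provided they aren't dark with background. Wash well in PBST, inactivate the bound antibody with 0.1 M glycine at pH 2.2 for 10 minutes, and wash again. Skip the proteinase K, prehybridise for a few hours, and add fresh probe at about 0.5 to 1 ng/µl overnight at 65 to 70°C. Expect somewhat weaker signal and more background. They can wait in hyb buffer at minus 20°C meanwhile.

If you have concentrated March stock, run a little on a gel and use it if the band is distinct. Otherwise, transcribe more and freeze it in aliquots. Include some unused wild types in the rerun: if only those stain, the old embryos are spent and you'll need another clutch. Only trust a missing habenular signal in mutants if their reprocessed siblings show it.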